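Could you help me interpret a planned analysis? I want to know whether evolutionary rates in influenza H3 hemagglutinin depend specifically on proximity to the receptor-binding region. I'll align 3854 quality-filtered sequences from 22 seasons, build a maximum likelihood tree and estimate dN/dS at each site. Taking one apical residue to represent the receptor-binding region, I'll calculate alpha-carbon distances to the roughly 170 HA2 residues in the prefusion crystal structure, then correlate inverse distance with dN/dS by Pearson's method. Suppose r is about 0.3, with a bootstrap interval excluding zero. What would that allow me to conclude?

Let's draw the molecule first. Correlating rate with distance from a functional site works best in compact proteins, such as enzymes, where residues surround the site and moving the reference changes which ones are close. Hemagglutinin is elongated, its receptor-binding region sits in the HA1 head, and our HA2 residues form the stalk below. We have sampled none of the site's immediate neighbours.

From the apex, then, distance mostly measures height along the stalk. If we move the reference to an unrelated head residue, even tens of ångströms away, we get nearly the same ordering of distances and probably a similar r. A reference at the base could give a comparable correlation of opposite sign. This ambiguity is large enough to explain the whole result, and bootstrapping cannot reveal it because every resample keeps the same reference.

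We could conclude only that dN/dS tends to be higher towards the head end of HA2, accounting for about 9% of the variance. We could not attribute that to receptor-binding proximity. To test specificity, we should include HA1, account for solvent accessibility in the trimer and axial position, and repeat the correlation using every residue as the reference, asking whether receptor-binding residues stand out from other head positions.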